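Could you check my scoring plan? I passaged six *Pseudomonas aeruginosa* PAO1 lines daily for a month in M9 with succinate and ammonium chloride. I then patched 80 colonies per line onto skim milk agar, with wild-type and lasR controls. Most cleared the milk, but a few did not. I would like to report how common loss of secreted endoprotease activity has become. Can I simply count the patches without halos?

Your lines grew on succinate and ammonium, which require no extracellular protein digestion. Halos mislead as a count of cooperators after evolution on casein, where rpoS mutants clear milk while exploiting their neighbors' secreted aminopeptidase. Your medium offers no such digestion to exploit, and endoprotease activity is what milk reports.

Go ahead as planned. Read the plates against your controls after 18 hours at 37°C, and divide halo-negative patches by all patches that grew, separately for each line. Report this as the frequency of endoprotease-deficient isolates.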